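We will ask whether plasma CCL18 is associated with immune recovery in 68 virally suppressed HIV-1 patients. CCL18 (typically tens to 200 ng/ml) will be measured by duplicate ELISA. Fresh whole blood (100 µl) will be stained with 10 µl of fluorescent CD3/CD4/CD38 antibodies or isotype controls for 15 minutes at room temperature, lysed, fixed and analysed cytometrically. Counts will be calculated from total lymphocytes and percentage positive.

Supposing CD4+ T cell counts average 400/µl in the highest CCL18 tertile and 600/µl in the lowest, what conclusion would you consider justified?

The first question is whether the counting method suits this blood. Staining, lysing and fixing fresh whole blood is a routine clinical procedure, developed largely for monitoring HIV infection. It relies on intact lymphocytes, antibody in excess, and clear separation of CD4-positive from CD4-negative T cells. Samples from virally suppressed patients ordinarily meet all three conditions, and the CD3 gate excludes CD4-bearing monocytes.

CCL18 is present during staining, so it could conceivably mask CD4 or lower its surface expression, making high-CCL18 patients appear depleted. To turn 600 cells/µl into 400, however, it would have to push a third of the CD4+ T cells into the negative gate. These cells carry tens of thousands of CD4 molecules and typically stain tens of times brighter than background, so even halving the signal would barely alter the count. CCL18 is not an established CD4 ligand, and there is no good reason to expect near-complete loss of staining at roughly 1–25 nM. This explanation can be set aside.

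Multiplying the percentage positive by a separately measured lymphocyte count adds some imprecision, provided both refer to the same lymphocyte population. That error is likely to be roughly 10% per sample, has no evident reason to track CCL18, and would not plausibly create a 200 cells/µl gap between groups of about 23 patients.

The justified conclusion is that higher plasma CCL18 is associated with lower CD4+ T cell counts in these virally suppressed patients, with the highest tertile averaging about one third below the lowest, subject to the confidence interval. This is consistent with poorer immune recovery, and that wording is strongest if the association persists after accounting for nadir CD4 count, treatment duration and age. The result does not establish that CCL18 impairs recovery, since it could equally be a marker of persistent inflammation.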